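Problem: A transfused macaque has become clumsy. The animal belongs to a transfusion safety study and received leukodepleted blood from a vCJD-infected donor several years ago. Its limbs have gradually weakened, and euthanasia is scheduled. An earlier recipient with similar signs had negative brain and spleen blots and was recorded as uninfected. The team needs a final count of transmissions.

Cause: Blood depleted of white cells can transmit a spinal prion disease that leaves brain and spleen blots negative, though macaque evidence is limited.

Remedy: At each necropsy, including those of apparently well recipients, fix cervical, thoracic and lumbar cord for PrP immunohistochemistry. Read brain and cord lesions blind against age-matched controls. Count specific deposits as infection. Reclassify the earlier animal as suspected, since disease without detectable abnormal PrP can still transmit. Exclude other causes and bioassay frozen tissue if necessary. Negative PMCA or RT-QuIC cannot clear it. Report transmissions with and without suspected cases.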